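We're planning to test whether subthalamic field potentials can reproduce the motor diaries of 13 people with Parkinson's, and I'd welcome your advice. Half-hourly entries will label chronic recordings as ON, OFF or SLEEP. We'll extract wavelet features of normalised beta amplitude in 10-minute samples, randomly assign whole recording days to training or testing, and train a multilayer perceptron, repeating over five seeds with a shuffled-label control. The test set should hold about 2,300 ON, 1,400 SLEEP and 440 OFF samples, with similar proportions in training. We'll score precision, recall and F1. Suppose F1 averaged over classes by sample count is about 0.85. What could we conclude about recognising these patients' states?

Averaging F1 by sample count is a useful summary when classes are similarly common, or when their importance follows their frequency. Neither holds here. ON carries about 56% of the weight, SLEEP 34% and OFF only 11%, yet OFF is the state that a motor diary most needs to capture.

The imbalance also affects training. A perceptron with an unweighted loss tends to assign ambiguous samples to the commoner class. Sleep changes subthalamic activity substantially and should be fairly easy to recognise, whereas ON and OFF are both waking states with overlapping beta amplitudes. Movement suppresses beta, and half-hourly entries blur transitions, so many OFF samples are likely to be ambiguous and labelled ON.

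The arithmetic shows how much the score could hide. Suppose a classifier recognises every SLEEP sample and calls every waking sample ON. Its F1 is 1 for SLEEP, about 0.91 for ON and zero for OFF, giving a weighted average of about 0.85. A pure sleep detector would thus match the proposed result. Alternatively, scores of 0.88 for both common classes would imply about 0.60 for OFF. Holding out whole days, repeating seeds and beating shuffled labels would not distinguish these cases.

A score of 0.85 would show that the recordings carry information about diary state on new days in these patients, well above the roughly 0.40 obtained by always answering ON. It would not show that all three states are recognised. The likeliest outcome is good ON and SLEEP performance with substantially poorer OFF recall. The conclusion should rest on the confusion matrix and on OFF precision and recall, reported per patient, together with ON versus OFF performance during waking hours. Class weighting or threshold adjustment, tuned within the training days, may recover OFF periods at the cost of more false alarms.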